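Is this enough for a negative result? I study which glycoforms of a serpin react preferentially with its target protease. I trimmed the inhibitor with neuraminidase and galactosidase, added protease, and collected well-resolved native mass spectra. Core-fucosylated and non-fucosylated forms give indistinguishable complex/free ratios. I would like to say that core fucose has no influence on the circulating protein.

So far, your result applies only to trimmed protein. Core fucose can survive digestion while losing the means by which it acts. In alpha-1-antitrypsin M1V, it favors elastase complexes only while the glycans are sialylated, probably by positioning their outer arms. Your enzymes removed those tips before the protease arrived.

Compare untreated, neuraminidase-treated and doubly digested aliquots at the same substoichiometric protease dose. Verify complete digestion, and keep genetic variants separate. Wherever peaks are resolved, pair forms differing only by one fucose (146 Da). Calculate R = complex intensity/free inhibitor intensity, followed by F = R(monofucosylated)/R(non-fucosylated), across at least three independent experiments.

If F exceeds one in untreated protein but falls to one after digestion, your preparation erased an effect. If F and its uncertainty stay within assay tolerance around one throughout, you can report no detectable effect. If the untreated spectrum is too crowded, restrict your claim to trimmed material.

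The outcome has to be checked for each protein and variant. Alpha-1-antichymotrypsin, for example, retains glycan effects after desialylation.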